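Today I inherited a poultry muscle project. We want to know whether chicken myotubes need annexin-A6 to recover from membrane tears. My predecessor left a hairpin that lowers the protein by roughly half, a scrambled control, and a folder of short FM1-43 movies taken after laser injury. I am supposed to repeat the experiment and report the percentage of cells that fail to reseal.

With protein left over, perhaps half my curves will defy classification, and counting only obvious failures could understate the defect. I need each cell's fate. I will use gridded dishes, photograph and number my targets, and return an hour after injury. For each hairpin, I will divide vanished targets by all wounded targets, whatever their curves showed.

Myoblasts short of annexin may not fuse, so the hairpin goes in about eight hours after differentiation begins. Experience elsewhere is mixed, so I will verify that uninjured neighbors stay put and clear dye failures predict disappearance.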